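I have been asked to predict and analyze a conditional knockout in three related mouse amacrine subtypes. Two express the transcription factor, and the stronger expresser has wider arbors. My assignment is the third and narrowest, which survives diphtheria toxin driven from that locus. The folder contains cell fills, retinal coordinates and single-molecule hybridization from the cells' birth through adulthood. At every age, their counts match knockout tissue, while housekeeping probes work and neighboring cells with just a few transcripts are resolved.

The first thing to settle is whether these cells contain the transcript, and the hybridization already answers that. They are indistinguishable from knockout tissue in an assay that resolves very low expression. Their RNA is intact, and the age series covers an early pulse that adult sections would miss.

I would have hesitated if survival were my only evidence. A weakly active locus can make too little toxin to kill and enough factor to matter. In that case, deletion could make even the narrowest subtype narrower. That requires some expression, though, and here there is none to lose. I will make the ordinary prediction of no direct effect.

My work is then a standard comparison.

1. I will confirm that deletion succeeded in the two expressing subtypes, so that an unchanged third subtype cannot be blamed on failed recombination.

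2. I will identify my cells by markers and stratification, with genotype concealed.

3. I will use the coordinates to compare matched retinal regions, since arbor size can vary with position.

4. I will measure soma area, arbor area and branch number, and count cells per unit area.

5. I will report knockout-minus-control differences with confidence intervals, treating the mouse as the replicate. If an interval is wide, I will call that measurement inconclusive.

I see no reason to order another expression assay or to plan around an expected shrinkage. The size ordering across subtypes cannot by itself make a cell depend on a gene that it does not transcribe.

Should my cells turn out different, I will check the sampling and then consider indirect effects, because their neighbors have also undergone deletion. For now, my entry in the project record will say that this subtype has no detectable expression and is expected to keep its normal form.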